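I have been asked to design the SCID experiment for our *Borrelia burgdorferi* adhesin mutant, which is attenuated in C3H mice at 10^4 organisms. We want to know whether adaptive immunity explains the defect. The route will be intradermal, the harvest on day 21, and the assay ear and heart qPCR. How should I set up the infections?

I will be inferring function from a final total in an unusually hospitable system. Totals that saturate stay high despite serious impairment. A receptor that signals without ligand can become undetectable on blots and still signal strongly, probably because so little is needed.

Tissue burden may be equally forgiving. If I copy the C3H dose, the mutant could draw even, probably against a ceiling, and I would wrongly blame adaptive immunity for its whole defect.

So I will establish the dose in SCID mice themselves, piloting both strains at 10^3 and 10^4. Wherever the parent takes reliably and the mutant lags, I will repeat with about ten per group and a complemented control. A match at 10^4 alone goes down only as "no difference detected at this dose".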